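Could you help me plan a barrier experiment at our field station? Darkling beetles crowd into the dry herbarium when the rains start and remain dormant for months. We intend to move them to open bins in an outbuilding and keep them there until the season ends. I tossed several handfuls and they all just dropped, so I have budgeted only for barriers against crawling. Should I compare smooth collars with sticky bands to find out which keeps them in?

Your beetles were dormant when you tossed them, and in that state darkling beetles may drop without responding even though they can fly. Both barriers assume that they cannot. If a leak wets the bins, they could fly over either one, so settle this before buying materials.

Their retreat from the rain suggests a better test. Make them stand somewhere wet, with flight as the way out.

1. Lay an earthen tile in the middle of a plastic tray. Add water until the tile is half covered, leaving a wet platform with a moat all round. It must not touch the tray walls, or they may simply walk off.
2. Work in a closed room away from the collections. Try some dormant beetles first, time their departures, and adopt a waiting period comfortably longer than the slowest. There is no established duration.
3. Collect about 20 at random, set them on the platform and leave them alone. Do not rely on a lamp or bait, which dormant beetles may ignore.
4. Write down the number flying out of the number tested. Enter those that remain as showing no flight, and tally any in the water separately.
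5. Repeat each month until after they become active, with the same waiting period, water level and time of day.

If any fly, fit the bins with secure mesh lids, keep them dry, and treat collars or bands as a backup. Even a small count matters, because the test misses an unknown share of capable fliers. It will not tell you how far they can travel.

If none fly, keep the lids while you check the setup with active beetles, when you can get them, and try another escape stimulus. The evidence behind this test is descriptive and covers just one species, so watch whether yours tolerate the wet surface or readily cross the water. Either would call for a different stimulus.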